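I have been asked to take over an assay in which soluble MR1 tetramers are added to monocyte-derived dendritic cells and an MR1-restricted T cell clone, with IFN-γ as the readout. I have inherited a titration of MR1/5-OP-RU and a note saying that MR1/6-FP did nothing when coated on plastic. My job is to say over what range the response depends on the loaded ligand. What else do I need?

These responses arise after dendritic cells take up the tetramer and handle its cargo, which coated plastic never tests. So I cannot borrow that negative result. With dendritic cells, MR1/6-FP can sit at baseline and then stimulate at the highest doses. That is known from just one clone, without an explanation, so I must check ours.

I will run 6-FP at every 5-OP-RU concentration, dendritic cells included, and plot it against cocultures given no tetramer. I will claim clean specificity only where 5-OP-RU stimulates and the control stays at background.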